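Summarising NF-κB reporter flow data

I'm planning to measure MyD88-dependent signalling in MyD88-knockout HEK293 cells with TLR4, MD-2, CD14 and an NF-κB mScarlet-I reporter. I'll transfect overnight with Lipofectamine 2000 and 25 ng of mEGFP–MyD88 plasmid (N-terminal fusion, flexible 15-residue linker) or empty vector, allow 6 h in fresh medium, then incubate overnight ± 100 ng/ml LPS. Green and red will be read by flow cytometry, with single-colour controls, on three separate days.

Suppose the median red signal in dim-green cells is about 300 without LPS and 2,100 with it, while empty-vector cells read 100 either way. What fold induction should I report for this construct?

I'll start with what one dim-green cell has been through. It takes up a little plasmid overnight, begins making mEGFP–MyD88, and has six hours to recover from the lipid. LPS then engages CD14, MD-2 and TLR4, and red protein accumulates overnight. Because mScarlet-I is stable and takes time to make, detachment and a short wait at the cytometer should neither erase nor add much signal.

Could the bulky GFP stop MyD88 from assembling? It sits beside the death domain, which must pack into the signalling complex, so the concern is reasonable. But a serious obstruction would leave these cells unresponsive, and they rise from 300 to 2,100 while empty-vector cells stay flat. The fusion evidently relays the signal, presumably helped by the flexible linker. It might differ somewhat from untagged MyD88, but that would not alter the value for this construct.

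I also wonder why the resting cells read 300 when empty-vector cells read 100. Modest spontaneous MyD88 signalling is the likely reason, and the single-colour controls will deal with any green spillover. This would matter if it left little room for a response, which it clearly does not. The 100 itself combines autofluorescence with reporter leak. Subtracting it gives 2,000 over 200, or tenfold, which describes only the MyD88-dependent component and is more sensitive to error in the small denominator. Dividing 2,100 by 100 gives 21-fold, but that mixes the effect of restoring MyD88 with the effect of LPS.

I would report about sevenfold induction by LPS, from 2,100 divided by 300 in the same dim-green gate, and state that it is a ratio of medians without background subtraction. I would calculate it for each day and show the underlying medians alongside the empty-vector result of onefold.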